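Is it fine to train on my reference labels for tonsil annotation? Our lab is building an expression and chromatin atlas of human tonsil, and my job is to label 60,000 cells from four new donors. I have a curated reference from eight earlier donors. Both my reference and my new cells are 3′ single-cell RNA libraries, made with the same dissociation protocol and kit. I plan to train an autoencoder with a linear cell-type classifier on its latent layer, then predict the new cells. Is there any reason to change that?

Your plan is reasonable, so go ahead.

That architecture deserves suspicion when RNA labels are being transferred to unpaired ATAC cells through a joint embedding. The classification loss then sees only one modality, and it may organize the space around differences that the other does not show. That explanation is unconfirmed, but the practical outcome is usually no improvement and, for some methods, a loss. For that task, the default is unsupervised integration followed by a nearest-neighbor vote.

Your reference and query are both RNA, prepared the same way. The expression differences that the classifier learns are measured directly in the cells it will label, and there is no alignment between modalities to weaken.

Use the same genes and preprocessing for both sets, and train with reconstruction loss plus weighted cross-entropy. Hold out whole reference donors to check recall for each type, since a random split of cells hides donor effects. Then predict the four new donors, confirm the expected markers, and inspect any cluster with low confidence.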